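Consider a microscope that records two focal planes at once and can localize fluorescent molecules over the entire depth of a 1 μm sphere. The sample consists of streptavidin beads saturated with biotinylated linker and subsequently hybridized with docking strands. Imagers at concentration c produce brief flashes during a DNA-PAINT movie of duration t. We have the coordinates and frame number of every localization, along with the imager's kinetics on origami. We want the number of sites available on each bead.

Begin with what produces a flash. An imager must reach a docking strand, so only the N accessible sites contribute. Capacity, packing and bulk assays do not measure N. For this preparation, expect 10² to 10³ sites despite a nominal 3 × 10⁵. This expectation rests on one bead product, and its cause is untested.

1. A site waits an average of 1/(k_on × c) and then stays occupied for 1/k_off. When waiting dominates, its expected event count is n = k_on × c × t.
2. Visits are approximately Poisson distributed. At n = 0.9, about 40% of sites are never visited while others are revisited, so counting distinct spots cannot give N.
3. Summing over sites gives E ≈ N × n events, and hence N ≈ E/n. Aim for n near one. With k_on = 10⁶ M⁻¹ s⁻¹, use 500 pM for 30 minutes with 100 ms frames, lowering c if spots overlap.
4. The sum must cover the entire surface. Find beads by autofluorescence, isolate their clouds with DBSCAN, exclude misshapen ones and report the fraction indistinguishable from background.
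5. One visit can span several frames. Obtain E by merging consecutive localizations, splitting groups separated by more than the mean lateral uncertainty. Simultaneous visits hide dark intervals, which undermines whole-bead qPAINT.
6. Simulate movies over a range of N, with binding rate k_on × c and the imager's off-rate. Count their events in the same way, and invert the resulting curve for each real bead.
7. Because N belongs to the bead, it should remain constant with half the movie or a different c. Noncomplementary beads should give far fewer events.

Finally, E constrains only the product N × k_on. If the true on-rate is half the assumed value, the inferred count halves, and these checks cannot reveal it. Report the distribution as origami-equivalent accessible sites and retain that on-rate in later models. The method is established up to about 2,000 sites per μm².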